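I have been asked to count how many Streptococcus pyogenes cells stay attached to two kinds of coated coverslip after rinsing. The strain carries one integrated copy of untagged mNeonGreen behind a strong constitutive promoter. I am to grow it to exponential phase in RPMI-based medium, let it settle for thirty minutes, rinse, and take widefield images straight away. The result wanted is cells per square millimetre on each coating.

These images arise from fluorescent protein that each cell has accumulated while growing. A cell gets counted if that store lifts it clearly above background, so the count is sound as long as cells start bright and stay bright until I photograph them.

When would that fail? It is a real problem with ssrA degradation tags. In at least one S. pyogenes strain, the ASV ending makes single-copy mNeonGreen almost invisible, and I would miss cells. The LDD ending leaves them visible, but cultures lose about half their fluorescence within three hours once translation stops, so it makes a poor permanent label.

This strain's mNeonGreen has no tag. Even with translation completely blocked, untagged cultures lose only about a sixth in three hours, and my cells will be imaged after roughly half an hour. I am also asking only whether a cell is there. I can treat the label as stable, with no new constructs and no decay test.

That leaves an ordinary counting job:

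1. I'll grow one culture to exponential phase and put equal volumes on both coatings, so they receive the same number of cells.
2. After thirty minutes, I'll rinse every coverslip with the same volume, the same number of times.
3. I'll begin at about 300 ms, choose an exposure that shows cells clearly without saturation, and keep it fixed.
4. I'll image fields at positions chosen in advance, focusing in transmitted light to limit bleaching.
5. I'll subtract background, apply one threshold throughout and split chains into individual cocci, looking over a few outlines to see that the splitting is sensible.
6. I'll divide each count by the imaged area, average the fields within each coverslip, and repeat with independent cultures, which will be my replicates.

I'll use the strain as supplied and book the microscope.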